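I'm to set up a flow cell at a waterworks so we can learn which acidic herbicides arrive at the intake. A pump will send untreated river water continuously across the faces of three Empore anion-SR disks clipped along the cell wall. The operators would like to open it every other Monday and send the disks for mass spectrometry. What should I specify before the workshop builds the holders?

The essential step is to have each holder clamp a 0.2 µm polyethersulphone membrane over its disk. Although this is plumbing, the disks will still spend a fortnight in moving river water, and bare ones can start to lose strength around the one-week mark. I have only anecdotal grounds for that, limited to laboratory tanks, but I'd rather buy membranes than hand the operators disks that are hard to remove and process.

The herbicides get through without noticeable lag, and very little stays on the membrane. Covered disks are good for about two weeks, so alternate Mondays will do for learning what's present. Averages would need a shorter interval for compounds such as mecoprop.

If we ever want the extra uptake of bare disks, I'll run both kinds from one lot at our pump setting and check a few of each after 4, 7 and 14 days. I'd begin with screening runs of one to four days, treating that duration as provisional on site. The workshop drawing will specify membrane-covered holders.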